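When does a dramatic drug response say little about the drug's target? Consider immature Arabidopsis embryos placed on yucasin, an inhibitor of auxin synthesis, straight after dissection. They can all die, for unknown reasons. Their failure to produce new embryos then looks like an absolute need for the hormone.

Or consider MK-8722, which binds and activates the cellular energy sensor AMPK. At high doses it also impairs respiration, and the resulting energy stress trips the same sensor. Direct activation gets credit for both responses.

Each exposure exceeds what the preparation tolerates, and the resulting trouble imitates the intended action.

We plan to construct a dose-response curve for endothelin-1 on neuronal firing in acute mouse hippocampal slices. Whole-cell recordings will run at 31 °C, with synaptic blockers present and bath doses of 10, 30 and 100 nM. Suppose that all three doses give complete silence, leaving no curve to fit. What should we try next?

A total response at every dose, with no evidence that any dose is tolerated, may mean that the preparation has stopped supporting the assay. Zero spikes would then be as uninformative as zero embryos.

The vulnerable bystanders here, corresponding to the mitochondria, are blood vessels. In amygdala slices, endothelin-1 constricts them from 1 nM upward, and recordings lose stability and spikes, probably through tissue movement. Hippocampus may behave likewise, so silence cannot be assigned to neuronal receptors. An antagonist would not settle this, because it blocks vascular receptors too. And although a day's rest protects the embryos, there is no reason to expect rest to stop vessels contracting.

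As with the AMPK drug, go lower. Test 50, 100 and 200 pM in separate slices while filming a large vessel near the pipette. Accept only doses that leave its width unchanged, with series resistance drifting no more than 15% over 30 minutes. In amygdala, 200 pM gives lasting recordings and partial suppression. Hippocampal cells may respond differently, but build their curve below the vascular threshold even if the effect is small.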